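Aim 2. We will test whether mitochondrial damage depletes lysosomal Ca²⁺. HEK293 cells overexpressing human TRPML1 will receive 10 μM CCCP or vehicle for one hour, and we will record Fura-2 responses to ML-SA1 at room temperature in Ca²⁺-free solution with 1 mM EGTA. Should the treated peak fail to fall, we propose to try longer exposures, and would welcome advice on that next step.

Review. Influx through channels misdirected to the cell surface is the usual objection, but your bath has no Ca²⁺ to supply it.

My concern is that you would gauge a reserve through an outlet that the treatment itself can alter. A transient peak reflects how fast material comes out. Anything that makes the outlet open more readily can run the reserve down and still deliver a faster burst on demand.

Here the reserve is lysosomal Ca²⁺, the outlet is TRPML1, and CCCP generates oxidants that persistently favour its opening. You could therefore reject depletion when it has occurred. Extending the exposure until the peak finally falls might only find the point at which the store is nearly empty.

Under your conditions, expect CCCP to enlarge the ML-SA1 peak while shrinking the response to GPN, which releases Ca²⁺ without TRPML1. Sensitized gating probably outweighs a partial leak, and overexpression does not prevent this. Keep the one-hour exposure, and apply GPN and a submaximal dose of ML-SA1 to separate sister coverslips. Subtract baselines and divide each treated peak by its vehicle peak. Use GPN as your rough measure of content, allowing that it can also mobilize ER Ca²⁺. A GPN ratio below one with an agonist ratio above one suggests a tonically active channel. Test that by whole-endolysosome patch clamp, where basal currents should be larger after CCCP.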